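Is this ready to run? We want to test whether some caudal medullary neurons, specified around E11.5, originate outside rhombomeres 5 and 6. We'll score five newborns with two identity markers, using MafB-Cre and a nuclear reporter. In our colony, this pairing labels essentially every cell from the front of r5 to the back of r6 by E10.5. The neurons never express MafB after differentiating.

Best answer: You'd be arguing from missing label, which fails whenever genuine members escape marking. In freshly infarcted mouse hearts, for example, many activated fibroblasts are sorted as negative, probably because their reporter hasn't caught up. The hindbrain equivalent is TgHoxa3-Cre, which leaves caudal r6 unrecombined and can make its descendants seem to come from elsewhere.

That error needs an unmarked region or period. Your driver covers all of r6, and its coverage is established in your own animals, with your reporter, before the neurons are specified.

So it's ready. For each pup, divide the reporter-positive neurons bearing both markers by all neurons bearing both. If they are consistently unlabelled, you can take that as support for an origin outside r5/r6.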